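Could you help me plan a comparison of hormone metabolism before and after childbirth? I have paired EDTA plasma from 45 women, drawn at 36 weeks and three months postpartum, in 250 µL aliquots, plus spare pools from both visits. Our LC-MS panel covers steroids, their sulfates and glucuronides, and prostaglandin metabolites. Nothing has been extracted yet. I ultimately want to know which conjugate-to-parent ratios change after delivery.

Settle the extraction first. Binding proteins rise in pregnancy, and direct precipitation can take bound steroid down with them, potentially shifting your ratios differently at each visit. A short proteolysis improves recovery, probably by releasing that steroid. Phosphoric acid, the tempting alternative, can make losses worse.

1. Equilibrate each aliquot with internal standards.
2. Add 5 µL of 20 mg/mL proteinase K and 5 µL of 0.25 M CaCl2, without acid, and shake hard at 37 °C for 15 minutes.
3. Follow with 125 µL of 0.1 M ZnSO4 and 250 µL of cold methanol. Shake, then spin at 3,200 × g, each for 10 minutes at 4 °C.
4. Combine 375 µL of supernatant with 225 µL of water and apply to 10 mg of conditioned HLB. Wash with water, then 5% acetonitrile, and elute with acetonitrile, using 500 µL each.

Support for digestion is still narrow, so check endogenous yields in both pools with and without enzyme, and confirm that they plateau with time. Then test within-woman differences in log ratios, correcting for multiple comparisons. Your ratios will describe total concentrations.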